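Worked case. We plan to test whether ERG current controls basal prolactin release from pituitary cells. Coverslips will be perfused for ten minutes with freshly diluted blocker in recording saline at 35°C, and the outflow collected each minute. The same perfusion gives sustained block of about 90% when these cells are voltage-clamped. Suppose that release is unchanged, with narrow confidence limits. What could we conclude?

A dose established by one technique is being used to interpret a null from another, so first ask whether the drug meets different surroundings in the two. A blocker moved from saline into culture medium can lose much of its activity within minutes, even without serum, possibly through binding or degradation. Secretion may then continue simply because the current does.

That explanation requires a difference between calibration and assay conditions. Here the cells never receive the drug in culture medium. Solution, temperature and delivery are those of the recordings, so the measured block already describes the secretion experiment.

We can use the planned dose and read the null in the ordinary way. Strong block with unchanged release argues against a substantial role for ERG current in basal prolactin secretion over these ten minutes.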